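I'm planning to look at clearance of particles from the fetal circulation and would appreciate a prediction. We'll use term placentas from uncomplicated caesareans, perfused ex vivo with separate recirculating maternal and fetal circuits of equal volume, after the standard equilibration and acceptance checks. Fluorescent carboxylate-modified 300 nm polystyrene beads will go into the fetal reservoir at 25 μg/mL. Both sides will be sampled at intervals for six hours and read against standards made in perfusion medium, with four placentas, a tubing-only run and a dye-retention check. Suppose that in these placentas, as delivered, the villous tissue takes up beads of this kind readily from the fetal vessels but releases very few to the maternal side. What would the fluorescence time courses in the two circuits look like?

Consider what the villous tissue goes through before it meets a bead. It loses its blood supply at delivery, cools during cannulation, and is then rewarmed and supplied with oxygen and glucose. Energy-dependent uptake will slow during that wait, but would need to stay suppressed for hours to erase the behaviour you describe. A promptly perfused lobule that passes equilibration and acceptance checks normally remains metabolically active for six hours, so I would expect uptake to resume, perhaps slowing late in the run.

The fetal endothelium then meets the beads, which by now carry a coat of protein from the medium. Could they injure it and open the barrier? At 25 μg/mL, negatively charged polystyrene is a mild exposure, without the membrane disruption typical of cationic beads. Substantial leakage of 300 nm particles would also require a route through the trophoblast, and damage on that scale should show as fetal fluid loss. That is unlikely here, and following reservoir volumes throughout would reveal it.

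You should see fetal fluorescence fall, fastest over roughly the first hour or two after initial mixing, then more slowly, possibly towards a plateau. The fall should clearly exceed that in your tubing-only run. Maternal fluorescence should stay near baseline or creep up slightly, perhaps to a few percent of the starting fetal value at most. The curves will not mirror each other, and their sum will decline. After allowing for tubing losses and sampling, that deficit represents beads retained by the placenta, so fetal clearance will greatly exceed transfer to the maternal side.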